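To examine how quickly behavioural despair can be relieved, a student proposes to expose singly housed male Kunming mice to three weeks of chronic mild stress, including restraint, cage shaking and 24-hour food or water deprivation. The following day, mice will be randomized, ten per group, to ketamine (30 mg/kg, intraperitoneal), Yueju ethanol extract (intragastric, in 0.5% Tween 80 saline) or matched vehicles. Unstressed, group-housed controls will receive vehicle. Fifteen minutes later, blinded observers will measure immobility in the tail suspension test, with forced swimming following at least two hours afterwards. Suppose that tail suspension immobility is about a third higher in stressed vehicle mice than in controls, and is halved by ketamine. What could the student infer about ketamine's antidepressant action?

The obvious reading is that chronic stress increased behavioural despair and ketamine relieved it within fifteen minutes.

However, tail suspension measures only whether a mouse moves, so anything that stimulates movement can look antidepressant. For that to matter, ketamine would have to alter motor activity at this dose and time, and it does. In mice, 30 mg/kg intraperitoneally commonly causes hyperactivity, stereotyped movements and some ataxia, which are prominent during roughly the first half hour. The test falls inside that window, and only the ketamine group is exposed to this effect, so randomization, blinding and matched vehicles cannot remove it. Halving immobility also takes the mice from about 1.33 to 0.67 times the control value, well below unstressed animals, which is entirely compatible with stimulation.

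The student should measure open-field activity at the same dose and time in a parallel group, and test separate mice at about 24 hours, when the drug and its motor effects have cleared. Sucrose preference would add a measure less dependent on movement. The later forced swim will be more informative than the early suspension test, provided locomotion is normal by then.

As it stands, the student can conclude that ketamine acutely reduces immobility in stressed mice. A rapid antidepressant action may be present, but this result cannot distinguish it from motor stimulation.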